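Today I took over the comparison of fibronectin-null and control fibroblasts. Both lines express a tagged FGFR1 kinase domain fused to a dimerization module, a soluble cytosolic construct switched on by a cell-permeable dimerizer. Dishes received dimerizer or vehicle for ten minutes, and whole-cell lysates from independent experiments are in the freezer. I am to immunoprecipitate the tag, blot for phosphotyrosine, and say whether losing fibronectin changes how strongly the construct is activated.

A matrix knockout makes me pause over the denominator. When a ligand acts from outside, it reaches only surface receptors, while an immunoprecipitation collects the internal ones too. If matrix loss changes the surface fraction, phospho/total can hide altered activation, and I would need surface measurements from parallel unstimulated dishes.

Here, though, the construct is cytosolic and its activator crosses membranes. There is no surface pool with privileged access to ligand. The population I precipitate is the population the dimerizer can reach, so ordinary phospho/total answers the question. Surface labeling would give me nothing meaningful to divide by, and the frozen lysates are all I need.

1. I'll thaw them on ice with protease and phosphatase inhibitors present, match protein amounts, and save an input sample from each.
2. I'll precipitate through the tag, which selects the construct over native FGFR1, and run both genotypes from each experiment on one gel.
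3. I'll probe for phosphotyrosine and the tag, keeping both signals within the linear range.
4. For each lane, I'll divide phosphotyrosine by precipitated construct. Subtracting the matching vehicle ratio gives the induced response.
5. I'll express the knockout response relative to its own experiment's control, then summarize across experiments, showing every replicate and the uncertainty.
6. I'll compare construct abundance in the inputs, since expression level can affect dimerization. I'll also show the vehicle ratios, so that subtraction doesn't obscure a difference in basal activity.

If the induced ratios agree within reasonably tight limits, I'll report no detectable effect of fibronectin loss at this dose and time. If they differ, I'll report altered activation and suggest restoring fibronectin to exclude a quirk of the cell line. Either conclusion applies to this construct, as we haven't tested how native FGFR1 responds to FGF.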